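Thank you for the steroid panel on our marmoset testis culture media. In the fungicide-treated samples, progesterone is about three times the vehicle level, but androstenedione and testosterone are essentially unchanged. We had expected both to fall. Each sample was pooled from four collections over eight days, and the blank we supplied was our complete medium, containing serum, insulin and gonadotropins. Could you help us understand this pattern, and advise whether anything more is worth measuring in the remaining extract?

The likeliest explanation is partial inhibition of CYP17A1, a known effect of several azole fungicides. Progesterone accumulates upstream of the enzyme, and the extra substrate can keep androgen output near normal, particularly under gonadotropin stimulation. Pooling may also have hidden an early or late fall. Less likely, the fungicide increased steroid supply or slowed progesterone breakdown.

The remaining extract is worth using for 17-hydroxyprogesterone first, then pregnenolone, 17-hydroxypregnenolone and DHEA, where not already reported. A raised ratio of progesterone to 17-hydroxyprogesterone would point to the hydroxylase step, while accumulation of the 17-hydroxy steroids relative to androstenedione and DHEA would implicate the lyase step. Similar increases throughout, including DHEA, would favour increased supply. Pregnenolone, 17-hydroxypregnenolone and DHEA ionise poorly, so they may be undetectable in a small extract.

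Please also compare the samples with your blank, because serum contains steroids. If it accounts for much of the androgen signal, a real fall could be obscured, and charcoal-stripped serum would help next time.

If you kept unpooled media, the first and last collections are the quickest test of timing. Otherwise, repeat with separate collections, three fungicide concentrations, a positive control such as 1 µM abiraterone, and fungicide medium incubated without tissue. In any repeat, also compare vehicle and fungicide with and without gonadotropins, since hCG can mask androgen suppression by ketoconazole in human fetal testis explants. That varies between labs and may not apply to marmosets or your fungicide, so check that a fall appears and basal androgens stay measurable before changing your standard medium. For now, I would describe the result as consistent with partial CYP17A1 inhibition.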